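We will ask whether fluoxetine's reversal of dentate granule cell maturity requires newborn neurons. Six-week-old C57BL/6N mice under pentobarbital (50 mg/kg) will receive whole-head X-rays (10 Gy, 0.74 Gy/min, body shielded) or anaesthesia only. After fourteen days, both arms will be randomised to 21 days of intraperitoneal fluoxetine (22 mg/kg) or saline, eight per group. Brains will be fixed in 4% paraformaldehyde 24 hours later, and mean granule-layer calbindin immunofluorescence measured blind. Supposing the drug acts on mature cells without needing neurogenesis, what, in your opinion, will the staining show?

Let's draw four groups and ask which cells supply the signal. Calbindin comes from mature granule cells, most of which were born well before we irradiate. Cells born during our five-week experiment make up roughly a few percent of the layer, perhaps a tenth. Adding or removing those calbindin-poor youngsters can nudge the mean, but cannot produce a large loss across the layer.

Now, could the X-rays themselves change calbindin in mature cells? Ten gray kills dividing precursors and causes some inflammation, so it is a fair question. To mimic or hide the drug effect, though, irradiation would have to remove much of the calbindin for five weeks, or leave the cells unresponsive. Postmitotic granule neurons are comparatively radioresistant, and we allow two weeks of recovery before dosing, so neither is likely. Our irradiated saline group also measures any baseline shift directly, and we judge fluoxetine against saline within each arm.

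We also need the precursors to be gone, since an intact drug response would otherwise tell us little. This dose should suppress neurogenesis strongly over our interval, and doublecortin staining on spare sections will confirm it.

So, if the drug acts on mature cells, we expect strong, similar calbindin staining in both saline groups and a marked fall of about the same size in both fluoxetine groups. The loss should extend through the granule layer, including its older outer part. That pattern would show that fluoxetine lowers this maturity marker without needing ongoing neurogenesis.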